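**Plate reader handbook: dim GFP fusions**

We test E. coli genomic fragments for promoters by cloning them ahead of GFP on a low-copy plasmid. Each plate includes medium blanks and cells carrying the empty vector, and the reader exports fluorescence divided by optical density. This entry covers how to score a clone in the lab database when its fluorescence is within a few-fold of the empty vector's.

1. **Enter the clone as unresolved for now.** An insert can reduce vector read-through or disrupt a junction promoter, putting its own background below the empty vector's. A working promoter can therefore score zero after subtraction, however many wells you run.
2. **Find candidate −10 elements on both strands.** Use mapped start sites where possible, because mutating the wrong element leaves the promoter working.
3. **Build a copy with every candidate inactivated.** For sigma-70, change the thymine at −7 to adenine, avoiding regulator sites. This copy is the baseline because it retains the insert's length and junctions.
4. **Add single mutants if several promoters face GFP.** They help identify the source, but cannot be baselines because a neighbor remains active and may strengthen.
5. **Read all versions and the empty vector together.** Use one host and medium so that conditions match.
6. **Subtract the fully inactivated mean from the intact mean.** Score a reproducibly positive difference as active, even if the clone never outshines the empty vector. Otherwise, record no activity detected from those elements under those conditions.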